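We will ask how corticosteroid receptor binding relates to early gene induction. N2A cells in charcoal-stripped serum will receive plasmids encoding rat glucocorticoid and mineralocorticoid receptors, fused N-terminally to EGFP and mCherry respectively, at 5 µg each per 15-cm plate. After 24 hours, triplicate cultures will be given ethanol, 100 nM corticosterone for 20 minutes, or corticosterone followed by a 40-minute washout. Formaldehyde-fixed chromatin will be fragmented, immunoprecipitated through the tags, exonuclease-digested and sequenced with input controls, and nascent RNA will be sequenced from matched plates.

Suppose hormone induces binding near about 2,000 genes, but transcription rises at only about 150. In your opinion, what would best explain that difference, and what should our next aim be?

Chromatin immunoprecipitation reports where a receptor resides, whereas induction also requires it to recruit coactivators and communicate with a promoter that can respond. Corticosteroid receptors mostly occupy chromatin that is already accessible, often far from promoters, and the nearest gene need not be the target. Binding near many more genes than are induced is therefore expected, and 150 out of 2,000, or 7.5%, is unremarkable.

The design feature most worth weighing is whether 20 minutes is too early to see the response. That would matter for total mRNA, which takes time to accumulate, but nascent RNA follows transcription directly. The receptors enter the nucleus within minutes, and polymerase travels at roughly 2 to 3 kb per minute, so a directly activated gene should already show increased signal over its first tens of kilobases. The washout samples also provide a look at 60 minutes, although with the stimulus declining. Some slow responders will be missed, but delay is an unlikely explanation for most of a thirteenfold gap.

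Plasmid expression may add weakly occupied sites, and statistical thresholds will affect both counts. However, an excess of binding over regulation is also normal for endogenous steroid receptors, so no technical failure is needed to explain it.

The best explanation is that receptor occupancy alone is insufficient for induction, with the outcome set by local cofactors, enhancer activity and promoter contact. Your next aim should be to identify what distinguishes productive sites from the rest. Compare sites near induced genes with those near expressed but unchanged genes, treating repressed genes separately, for motifs, occupancy by each receptor, hormone-induced enhancer RNA, H3K27 acetylation and promoter contacts. Then test the strongest predictors by editing or silencing selected elements and measuring nascent transcription of their proposed targets.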